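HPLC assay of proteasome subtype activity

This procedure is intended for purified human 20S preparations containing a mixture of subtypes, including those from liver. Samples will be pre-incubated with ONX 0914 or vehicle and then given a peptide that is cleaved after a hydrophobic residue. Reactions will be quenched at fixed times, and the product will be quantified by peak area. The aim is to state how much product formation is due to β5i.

Set the dose with the β1–β2–β5i intermediate among your references. It needs more ONX 0914 than immunoproteasome for full inhibition, so its leftover product can pass for standard proteasome activity.

1. Obtain the intermediate, for example from standard-proteasome cells overexpressing β5i. Confirm complete β5 replacement by mass spectrometry, because residual β5 would mimic resistance.
2. Titrate it, immunoproteasome and standard proteasome with your HPLC peptide, since calibrations need not transfer between substrates.
3. Repeat the intermediate series with a β1 inhibitor. One suspicion is that β1 makes some of the product, and that would not be missed β5i.
4. Keep the immunoproteasome dose if it suffices. Otherwise, our first bet is a higher one, starting at 1 µM for 30 minutes at 37°C. Watch the standard reference, because high doses inhibit β5.
5. Test a known standard-plus-intermediate mixture. Fractional inhibition should equal I/(I + S), where I and S are the components' rates measured alone at the amounts mixed.
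6. Adopt a dose that passes. If none is selective, or the remainder depends on β1, use a β5i activity probe instead.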